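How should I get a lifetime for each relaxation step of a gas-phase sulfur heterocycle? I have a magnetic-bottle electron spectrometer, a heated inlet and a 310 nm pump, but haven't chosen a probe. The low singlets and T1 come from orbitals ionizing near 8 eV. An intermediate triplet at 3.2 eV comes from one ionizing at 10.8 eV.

You need one detection method to work across unlike forms. If you choose it to suit the familiar ones, an odd one can be plentiful and still give nothing. An antibody raised against a bare peptide, for instance, can miss the protein once a fatty acid is attached nearby, possibly through masking.

Your odd form is the intermediate triplet, which has no low singlet counterpart. Ionization favours keeping the hole intact, so it needs about 7.6 eV, although the lowest cation is only 4.8 eV away. A 6.2 eV probe would seem generous yet probably miss it, and a lingering state would be written off as too fleeting to see.

Choose the probe by each state's own cation. Calculate the dominant configuration, remove the excited electron, and find the energy gap at that state's geometry. Then exceed the largest gap comfortably. An extreme-ultraviolet harmonic near 20 eV would do, provided you record high binding energies. Failing that, check for hidden steps with transient absorption in an alkane, also pumped at 310 nm.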